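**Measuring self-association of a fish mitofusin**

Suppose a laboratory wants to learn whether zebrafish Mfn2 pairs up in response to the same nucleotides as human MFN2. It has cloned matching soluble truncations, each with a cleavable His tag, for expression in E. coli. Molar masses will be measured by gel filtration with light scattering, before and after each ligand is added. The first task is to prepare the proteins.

An assembly assay must begin with empty monomers. Conventional GTPase buffers, containing about 400 mM salt and 5 mM MgCl₂, fail to provide them for human MFN2. The protein holds on to bacterial nucleotide and is mostly paired before any ligand is added.

The remedy is to withhold magnesium and keep salt high until the last column. Magnesium generally stabilizes nucleotide binding, and concentrated salt is thought to weaken salt bridges between subunits. Always make both changes. Perform the purification at 4 °C and pH 7.5, including 2.5 mM β-mercaptoethanol in the first four steps.

1. Disrupt the cells in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. Load cleared lysate onto Ni-NTA. Wash with 20 mM HEPES, 1 M NaCl and 30 mM imidazole, and elute with the imidazole increased to 300 mM.
3. Add the tag-cleaving protease and dialyze overnight into 20 mM HEPES and 800 mM NaCl.
4. Remove the protease, return the sample to Ni-NTA in dialysis buffer, and collect cleaved protein using wash buffer.
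5. Run gel filtration in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

Two checks follow. Untreated protein should have the monomer mass, roughly 50 kDa. A denatured portion should also show no GDP or GTP on ion-pair reversed-phase HPLC at 254 nm, since monomers can conceal GDP.

For the assay, hold 50 µM protein with 500 µM ligand at room temperature for two hours. Human MFN2 should dimerize with GTP or GDP·BeF₃⁻ and remain monomeric with GDP, GTPγS or GMPPNP.

This procedure is established only for one human truncation and its point mutants. For the fish protein, first measure nucleotide carryover in a small conventional preparation. If stripping is needed, verify that the emptied protein remains stable.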